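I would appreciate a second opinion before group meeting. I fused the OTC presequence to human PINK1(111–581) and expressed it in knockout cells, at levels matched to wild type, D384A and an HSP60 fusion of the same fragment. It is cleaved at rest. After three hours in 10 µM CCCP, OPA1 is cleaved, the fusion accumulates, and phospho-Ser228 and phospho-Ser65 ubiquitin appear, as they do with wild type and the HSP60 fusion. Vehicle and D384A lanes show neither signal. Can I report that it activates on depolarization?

Dismissing this result just because the protein is retargeted would throw away a sound conclusion. The concern applies to PINK1 fixed directly in the outer membrane, which can build up without detectable activity, probably because it misses the TOM complex. Fragments starting after Ile111 also fail, because they cut into the predicted helix that packs against the C-terminal extension.

You used the OTC presequence, which delivers through TOM, and you kept everything from Ile111. Basal cleavage supports import, and you measured phosphorylation directly. Your straightforward reading is right.

Finish with the ordinary quantification. Divide mitochondrial PINK1, phospho-Ser228 and phospho-ubiquitin by your mitochondrial loading control, then express each relative to CCCP-treated wild type. Show vehicle and CCCP together, with D384A as background and OPA1 as evidence of depolarization. Then report that the fusion activates upon depolarization.

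Experience with retargeted PINK1 is mixed between labs, so name your cell background and repeat the comparison if you move to another. Nothing here calls for a new construct.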